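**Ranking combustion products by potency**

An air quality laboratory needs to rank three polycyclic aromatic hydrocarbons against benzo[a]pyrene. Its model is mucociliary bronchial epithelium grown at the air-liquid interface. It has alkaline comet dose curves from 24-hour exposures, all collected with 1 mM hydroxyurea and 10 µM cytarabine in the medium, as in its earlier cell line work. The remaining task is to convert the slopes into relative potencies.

A ranking taken straight from these curves may label weak compounds inactive. Hydroxyurea and cytarabine expose bulky adducts by stalling their repair at the strand break stage, but concentrations that suit monolayers raise background in differentiated tissue. Subtracting that background cannot restore the lost room to detect a response. Omitting the inhibitors can make even benzo[a]pyrene look negative.

The inhibitor level must therefore be settled before any slopes are fitted. Test basal hydroxyurea at 0, 0.125, 0.25, 0.5 and 1 mM, with cytarabine at one hundredth of each concentration. At every level, compare vehicle with about 0.57 µg/cm² apical benzo[a]pyrene. Select a noncytotoxic pair that separates the two while keeping controls no higher than 20–30% tail DNA. The likely choice is 0.25 mM with 2.5 µM, although support for it is narrow enough to require this local check.

Next, repeat the curves with and without the selected pair, each against its own vehicle. Divide each compound's initial slope with inhibitors by that of benzo[a]pyrene, excluding cytotoxic doses.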